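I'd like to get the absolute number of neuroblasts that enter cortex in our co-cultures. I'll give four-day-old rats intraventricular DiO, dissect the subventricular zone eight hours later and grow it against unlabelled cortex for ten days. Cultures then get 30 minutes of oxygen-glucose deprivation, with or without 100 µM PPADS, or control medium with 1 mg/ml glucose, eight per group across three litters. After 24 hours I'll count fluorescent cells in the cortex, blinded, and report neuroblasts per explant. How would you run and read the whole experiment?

Equating fluorescent cells with neuroblasts requires that every arriving neuroblast is labelled and that nothing else is. Intraventricular DiO labels cells near the ventricular surface, missing an unknown share of deeper precursors, and eleven days of division and membrane turnover will dim many of their descendants. To support an absolute count, nearly all would have to remain detectable, which is unlikely. A similar missed fraction might cancel in a ratio between groups, but it cannot cancel in a number per explant.

DiO also labels ependymal cells and glial precursors, and microglia can acquire it from debris. The neonatal subventricular zone produces many migratory glia, so this could be a substantial share of the count. Nor is this error likely to be equal across groups. Oxygen-glucose deprivation generates debris and autofluorescence and activates microglia, while PPADS blocks some of the purinergic signalling involved in glial responses. An apparent rise in neuroblasts, reversed by PPADS, could therefore arise partly from other cells.

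The endpoint also includes cells that entered during the first ten days and excludes those that entered and died. If PPADS improves survival, the count can change without any change in migration. The control glucose, about 5.5 mM, is adequate, provided that controls receive the same washes and base solution.

As planned, the result will be surviving DiO-positive cells in cortex, and it will not give the absolute number of neuroblasts entering. A better design pairs subventricular zone from ubiquitously GFP-expressing rats with wild-type cortex, then counts GFP and doublecortin double-positive cells stereologically through the full thickness, with Iba1, Olig2 and cell-death staining alongside. Sister cultures fixed just before deprivation supply the baseline, and a PPADS-only group isolates drug effects. The increase over baseline estimates net neuroblast accumulation, while counting actual entries requires time-lapse imaging of the boundary. If DiO is retained, report DiO and doublecortin double-positive cells as a lower bound suited to cautious relative comparison.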